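When does finding a molecule with a structure show that it was inside? Consider host RNA recovered with purified virus shells. It survives a nuclease, which suggests enclosure, but some cellular RNA survives the same procedure without any shells, possibly sheltered in cellular complexes. Counting all of it exaggerates packaging.

Consider also a tissue stained to find the source of a secreted signalling protein. Permeabilized cells light up whether they synthesized it or bound it from their surroundings, so recipients are mistaken for suppliers. Each assay has a test for being inside that outside material can pass.

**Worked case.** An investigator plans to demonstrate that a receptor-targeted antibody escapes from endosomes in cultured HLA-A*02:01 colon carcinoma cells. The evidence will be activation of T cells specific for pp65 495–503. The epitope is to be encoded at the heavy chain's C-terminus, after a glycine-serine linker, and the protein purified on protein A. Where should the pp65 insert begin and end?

Presentation is the proposed test of entry, so the design must ensure that only internalized material can pass it. Surface MHC-I can capture an epitope much as the recipient cells capture their signal, and T cells respond to either route. An insert of 480–503 seems efficient because it spares the proteasome a cut. Yet that cut is what ties presentation to the cytosol. Without it, the fusion loads from the medium, and even a carrier incapable of escape appears to work.

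As in the other cases, controls reveal the background, but here it can also be designed away. The insert should run from about 480 to 516. The upstream flank is retained because the bare epitope joined directly to the linker is not presented. The native downstream flank prevents surface loading, and must contain at least seven residues for processing, with 13–16 working best.

Test the fusion at 0.2–1 µM. Targets exposed for 18 hours at 37 °C should activate T cells, whereas those exposed to about 4 µM for three hours at 4 °C, and kept cold throughout, should show no staining with a peptide–MHC-specific antibody. Finally, confirm that the same insert on an escape-deficient antibody gives only background.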